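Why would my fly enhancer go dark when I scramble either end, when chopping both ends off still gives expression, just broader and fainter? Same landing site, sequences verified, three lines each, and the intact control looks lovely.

My best bet is that the intact enhancer needs both ends. A core can work alone yet be silent between mutated flanks, and yours being broader and fainter suggests it's regulated differently. Perhaps scrambling one end removes activation while the other end or the core still represses. Truncation could also bring the core closer to the promoter or helpful vector sequence. New repressor sites are less likely, since two separate scrambles each silence it.

To separate these, use the same landing site:

1. Delete each end singly. Darkness supports repression by the remaining end.
2. Combine your two existing scrambles. Broad, faint expression supports the same model, but darkness wouldn't imply an artifact.
3. If that stays dark, replace both ends with different, motif-screened sequence of equal length. Recovery implicates the original scrambles. Continued darkness suggests the native ends are needed at that spacing, so map them with intermediate truncations.

Before making flies, scan the scrambles and their junctions for new motifs. Keep the intact enhancer as your reference for further mutations.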